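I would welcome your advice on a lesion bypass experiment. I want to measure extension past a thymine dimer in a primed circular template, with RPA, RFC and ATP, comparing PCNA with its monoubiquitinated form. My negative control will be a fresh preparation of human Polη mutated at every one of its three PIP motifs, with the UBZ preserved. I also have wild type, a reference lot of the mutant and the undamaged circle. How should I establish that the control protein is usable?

A quick reading could label your control defective, or blame the dimer, when adding a clamp reduces its products. On undamaged RPA-coated circles with RFC, this mutant already extends less with either clamp than with none. Its UBZ provides net stimulation only if a PIP motif remains. Whether the inhibition carries over to damaged templates isn't established, so qualify the protein on your undamaged circle.

Add a no-clamp reaction to your design. Test mutant and wild type together with no clamp and with each PCNA form, at 0.25, 0.5 and 1 nM polymerase. Wild type must be stimulated, or the assay needs troubleshooting. The mutant's no-clamp signal should agree with your reference lot and leave room to see a reduction. Measure both clamp responses against that signal. If they are flat or positive, verify identity and conditions before discarding anything.

Then run the same comparison on the dimer template to learn what happens there. If wild type rises on undamaged DNA and the mutant has normal basal activity but falls with both clamps, go ahead with this preparation.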